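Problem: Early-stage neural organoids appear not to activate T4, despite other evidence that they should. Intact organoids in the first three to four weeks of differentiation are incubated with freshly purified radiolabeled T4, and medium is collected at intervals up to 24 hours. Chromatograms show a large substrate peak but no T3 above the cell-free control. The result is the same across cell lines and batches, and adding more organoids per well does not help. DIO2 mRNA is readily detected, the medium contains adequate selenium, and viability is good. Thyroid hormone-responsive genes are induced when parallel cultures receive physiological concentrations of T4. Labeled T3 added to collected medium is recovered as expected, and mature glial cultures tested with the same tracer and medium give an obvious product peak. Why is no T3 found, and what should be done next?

The likeliest explanation is that T3 is made but never reaches the medium, so the next step is to assay sonicates. Young organoids consist largely of neural precursors, which may retain their T3, whereas mature astrocytes export it. Retention is unproven, but would explain gene induction without a product peak.

DIO3 could also mask activation. Immature neural tissue is typically rich in this enzyme, which converts T4 to reverse T3 and degrades newly made T3 to 3,3'-T2. Adding organoids increases production, retention and destruction together, and spiking collected medium tests only analytical recovery. Third, DIO2 activity may be very low or confined to a few cells, since mRNA predicts activity poorly and T4 promotes degradation of the enzyme.

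Sonicate age-matched pools on ice. Start with 50 to 100 µg protein, 1 nM labeled T4, 20 mM DTT and 1 mM PTU for 2 to 4 hours at 37°C. Add 10 nM unlabeled T3 to compete for DIO3, raising it toward 1 µM if T2 or reverse T3 appears. Extract the whole reaction to recover bound T3. Parallel tubes with 100 nM T4 should show much lower fractional conversion if the activity is DIO2. Use the glia as a positive control, and avoid iopanoic acid as a DIO3 blocker because it inhibits both enzymes.

Sonicates measure enzyme capacity. To learn where the T3 goes, incubate live organoids with labeled T3 and analyze both medium and ethanol extracts of tissue at about 2, 6 and 24 hours. Run labeled T4 in parallel, with cell-free blanks for both. Loss of T3 with the appearance of T2 indicates DIO3, whereas T4-derived T3 found only in tissue or surrounding matrix indicates retention. Confirm with standards that the gradient resolves iodide, T2, T3, reverse T3 and T4. The existing chromatograms are also worth revisiting, since with outer-ring tracer, excess iodide suggests outer-ring deiodination and reverse T3 or T2 points to DIO3.

If activity remains undetectable, measure T3 in pooled tissue by LC-MS/MS and compare older organoids. Testing whether DIO2 knockout abolishes the gene response to T4, while sparing that to T3, will separate local activation from direct T4 action or T3 contamination of the unlabeled stock.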